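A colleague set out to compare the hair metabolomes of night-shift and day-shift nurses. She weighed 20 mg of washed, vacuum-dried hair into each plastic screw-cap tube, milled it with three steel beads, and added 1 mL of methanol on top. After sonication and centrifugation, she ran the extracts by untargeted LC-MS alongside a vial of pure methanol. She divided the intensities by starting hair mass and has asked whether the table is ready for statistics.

The preparation needs revisiting, chiefly because the methanol went into the tubes used for milling. That keeps all the powder, but it also soaks a wall freshly scratched by steel. Contaminants leach out, add peaks and can suppress the ionization of hair compounds. Her methanol vial never touched that wall, so it cannot reveal them. Even a matched blank would only flag the extra peaks, leaving the weakened signals uncorrected.

If spare hair exists, she should mill it dry and pour the powder, without beads, into clean, tared tubes. Whatever clings to the old tube should stay there. She should record the transferred mass, add methanol only then, and use that mass as her divisor. Blanks should undergo milling, a mock transfer and all later steps, and features below three times their blank intensity should be dropped.

How badly her tubes leach is unknown, and there is little evidence to predict it from. Comparing feature counts and total signal between transfer blanks and blanks prepared her original way will help her judge the existing table.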